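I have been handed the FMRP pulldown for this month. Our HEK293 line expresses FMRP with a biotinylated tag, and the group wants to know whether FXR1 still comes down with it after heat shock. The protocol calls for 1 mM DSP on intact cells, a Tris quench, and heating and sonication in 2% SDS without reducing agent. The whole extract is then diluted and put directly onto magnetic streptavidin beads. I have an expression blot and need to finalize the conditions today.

A hasty result obtained by cutting the DSP because the bait is FMRP could wrongly suggest that FXR1 does not bind. Only covalently attached partners should survive hot SDS, so too little crosslinker would cost me the signal.

The case for dropping to about 10 µM arises when a bait in large RNA-protein assemblies is extracted in mild detergent and the lysate is cleared. Standard doses probably link those assemblies into networks, which pellet and get thrown away.

Our extraction is denaturing, and all of it goes onto the beads. There is no discarded pellet in which to lose the bait, so I will keep 1 mM.

I will make the DSP fresh in dry DMSO, treat washed cells in PBS for 30 minutes at room temperature, and quench with 20 mM Tris, pH 7.5, for 15 minutes. Reducing agent stays out until elution because it cleaves DSP. Then I will compare FXR1 per unit of captured FMRP between heated and unheated cultures, with untagged cells and a DMSO-only sample as controls.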